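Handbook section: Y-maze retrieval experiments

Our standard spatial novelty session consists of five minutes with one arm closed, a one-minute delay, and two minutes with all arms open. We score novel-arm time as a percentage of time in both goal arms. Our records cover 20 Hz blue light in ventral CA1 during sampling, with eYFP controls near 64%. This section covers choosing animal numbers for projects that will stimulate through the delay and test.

Most people would enter 64% into a power calculator. However, light during the delay and test can itself bring opsin-free mice to chance, leaving no deficit to detect.

1. Budget for a control mean of 50–55%, because tolerance of light during sampling may not carry over. This range is a judgment based on limited evidence.
2. Cover the implant and connector, and accustom mice to flashes outside the maze. Visual distraction is the suspected cause, although these remedies are unproven.
3. Pilot separate tethered, opsin-free groups with no light, sample light, and delay-plus-test light. This separates a timing problem from a general task problem.
4. Continue only if the last group clearly exceeds 50%. Otherwise, change the task, since extra mice cannot restore a missing preference.
5. Use that group's values to calculate D = f × (mean − 50), where f is the fraction of preference you expect to remove. About 16 × SD²/D² mice per group gives 80% power at two-sided 5%.
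6. Check final controls against chance for each schedule, because universal chance performance means the assay failed.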